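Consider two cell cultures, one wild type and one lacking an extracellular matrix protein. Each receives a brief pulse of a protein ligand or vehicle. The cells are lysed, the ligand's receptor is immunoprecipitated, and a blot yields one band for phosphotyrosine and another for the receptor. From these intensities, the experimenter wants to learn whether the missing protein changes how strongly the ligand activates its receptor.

Start with where the bands come from. A cell holds T receptors, of which S are on the surface when ligand arrives. If each accessible receptor gains an average phosphorylation a, the induced signal is proportional to a × S. Precipitation samples all T receptors, so the band ratio follows:

R ∝ a × S/T.

Expressing every quantity relative to wild type cancels the detection constants, giving:

a = R × T/S.

Thus R mixes activation with surface fraction. Matrix loss can change S while leaving T alone, and if S halves while a doubles, R does not move. Equal totals merely simplify the formula to R/S. They never remove the need to measure S.

Each term calls for a step:

1. Obtain R in each genotype as phosphotyrosine over precipitated receptor, less any vehicle value.
2. Obtain S from parallel unstimulated dishes, because ligand can deplete the starting pool through internalization. Treat intact cells with membrane-impermeable biotin, quench, lyse and capture with streptavidin. Divide captured receptor by a surface control such as transferrin receptor.
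3. Obtain T from the input lysate.
4. Normalize to wild type within each experiment, solve for a in each replicate, and only then average. Present R, S and a together.

The algebra requires a trustworthy S, so capture must depend on biotin and exclude cytosolic proteins, and the loading control must be independent of genotype.

Because proportionality was assumed, a is an index and cannot establish direct regulation. It also absorbs coreceptor effects, so blot for surface coreceptor. Test causation by re-expressing the protein, and tissue dependence by reconstitution in heterologous cells. Measure downstream output separately, as it may track R.

Equal surface fractions make the correction redundant, and activation inside the cell invalidates its premise. Experimental support is narrow, so measure the direction and size of the shift for each new receptor.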